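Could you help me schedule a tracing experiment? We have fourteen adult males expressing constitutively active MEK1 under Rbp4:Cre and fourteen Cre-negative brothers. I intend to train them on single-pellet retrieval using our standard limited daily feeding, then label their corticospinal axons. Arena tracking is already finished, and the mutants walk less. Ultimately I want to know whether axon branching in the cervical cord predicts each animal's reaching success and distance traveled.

A quick correlation could blame axons for behavior caused by poor health. Rbp4:Cre also recombines in the liver, which active MEK1 enlarges. Even mild daily rationing can make these mice ill or kill them, leaving you to trace a selected group of survivors. Cre-negative brothers cannot separate the two organs' effects, and a weight cutoff may miss wasting hidden by a heavy liver.

1. Compare liver weight divided by body weight in a few additional mutants and littermates of the same age, and test the livers for recombination.
2. Drop the limited feeding. Leave chow available and offer sucrose pellets in the cage for a week or more. Follow with two days of chamber habituation and two of shaping.
3. Withhold chow from both genotypes for only 2-4 hours before a single daily session, then return it. Stop at 5 minutes, while motivation is still high.
4. Pilot 2 hours first, going longer only if healthy mice reach too seldom. Plan five training days, and pilot again before extending training or adding females.
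5. Inspect body condition every day. If a mouse looks unwell, stop fasting and consult your veterinarian. Necropsy any that die, since the cause and frequency of these deaths remain unknown.
6. Include mice making at least 20 reaches during shaping. Score successes over attempts, compare attempts and exclusions by genotype, and verify that controls learn.
7. Trace the axons and weigh each liver at collection. Relate branching to success within each genotype, because pooling can turn any group difference into a correlation.
8. Describe the shorter distances as reduced spontaneous activity that may be systemic. The liver's contribution is untested, so compare with rotarod performance and another driver covering layer V, such as Nex:Cre. Assigning the effect to layer V requires a brain-restricted manipulation, such as local injection of a Cre-dependent virus.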